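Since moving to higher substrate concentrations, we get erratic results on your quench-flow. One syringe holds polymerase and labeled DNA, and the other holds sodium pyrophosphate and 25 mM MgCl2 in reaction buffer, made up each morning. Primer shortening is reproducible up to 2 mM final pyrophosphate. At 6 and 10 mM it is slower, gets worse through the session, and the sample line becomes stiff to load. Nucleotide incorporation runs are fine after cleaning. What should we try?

Magnesium pyrophosphate is almost certainly precipitating in the substrate syringe. With 1:1 mixing, it holds 12 or 20 mM PPi with 25 mM MgCl2, so solid builds up through the day, removing both reactants and narrowing the line. To confirm, spin down some leftover mix and look for a white pellet that dissolves in EDTA.

1. Flush the sample line, valve and loops with water, then 100 mM EDTA at pH 8. Soak for 15 minutes and rinse thoroughly. If loading remains stiff, replace the line.

2. Move the PPi to the polymerase and DNA syringe, without Mg2+, and start with MgCl2. Precipitation takes roughly 30 seconds, so shorter reactions can work even at 10 mM. Check that PPi doesn't bind your enzyme without metal. Alternatively, put the MgCl2 with the enzyme and start with PPi, using an exo-minus version if it proofreads.

3. Make the PPi solution fresh and check its pH, since the tetrasodium salt is alkaline.

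4. Keep your 12.5 mM final MgCl2 initially. Chelation may barely affect the rate if chemistry isn't limiting, but if early rates fall at high PPi, repeat with more Mg2+. Keep the EDTA quench well in excess.

5. Repeat one 6 mM time point at the start and end of the session. They should agree.

Discard the earlier 6 and 10 mM data. Time the clouding of a fresh bench mixture, since it varies with buffer and temperature, and check that time courses remain single exponentials. If it clouds before several half-lives have passed, stay below that concentration and report the initial slope if the rates don't saturate.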